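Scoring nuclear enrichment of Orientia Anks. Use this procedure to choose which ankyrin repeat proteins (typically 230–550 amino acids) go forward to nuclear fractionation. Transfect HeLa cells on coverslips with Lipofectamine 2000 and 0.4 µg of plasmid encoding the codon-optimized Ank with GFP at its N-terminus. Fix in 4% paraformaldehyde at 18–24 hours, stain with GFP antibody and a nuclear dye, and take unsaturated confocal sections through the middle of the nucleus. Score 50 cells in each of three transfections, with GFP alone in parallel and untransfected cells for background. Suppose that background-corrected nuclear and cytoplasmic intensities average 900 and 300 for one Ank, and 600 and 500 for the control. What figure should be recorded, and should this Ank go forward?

The nuclear-to-cytoplasmic ratio is 900/300 = 3.0 for the Ank and 600/500 = 1.2 for GFP alone, which diffuses through nuclear pores and spreads almost evenly. Could the tag be misleading us? Masking an import signal would hide enrichment, yet this fusion accumulates despite being roughly 50–90 kDa, large enough to slow passive entry. GFP itself shows little nuclear preference, and aggregates would appear as bright clumps during scoring. A tag artefact is therefore an unlikely explanation for a threefold excess averaged over 150 cells. Record a ratio of 3.0, which is 2.5 times the GFP control, and take this Ank forward to nuclear fractionation.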